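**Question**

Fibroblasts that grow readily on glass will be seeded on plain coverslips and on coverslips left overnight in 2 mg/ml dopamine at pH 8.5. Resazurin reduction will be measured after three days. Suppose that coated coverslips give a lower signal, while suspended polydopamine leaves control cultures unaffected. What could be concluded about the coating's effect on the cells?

**Model answer**

The endpoint is a population total, which combines cell number with individual activity. Such readings cannot distinguish death, slower multiplication and reduced metabolism. Nor does adding a substance to medium reproduce living on it. Calling this coating toxic would therefore be premature, as would dismissing the decrease as an artifact because the suspension was harmless.

Substantial polydopamine alone, on a surface that already supports cells, can increase attachment while slowing division through contact. Signal is higher for about 12 hours, then lower over 24–72 hours, reflecting fewer, equally active cells. The mechanism is unknown and results vary among laboratories, so this explanation needs testing.

Compare both surfaces at 6, 24, 48 and 72 hours, with cell-free dye controls. Measure DNA and EdU incorporation. A crossover, unchanged signal per cell and reduced labelling would together support slower proliferation.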